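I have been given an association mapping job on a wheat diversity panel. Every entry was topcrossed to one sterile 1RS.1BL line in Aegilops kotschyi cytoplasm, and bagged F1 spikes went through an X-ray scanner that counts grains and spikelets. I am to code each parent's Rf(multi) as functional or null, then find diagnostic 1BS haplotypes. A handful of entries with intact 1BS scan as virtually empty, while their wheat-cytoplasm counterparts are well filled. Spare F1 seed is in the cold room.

Thresholding the scans would be quick, but it would treat an F1 phenotype as an allele call. However accurately the scanner counts, a working Rf(multi) may yield almost nothing in this generation. False nulls would then corrupt the very haplotype contrast I am after. The filled control spikes tell me only that the failure depends on cytoplasm.

I will code those entries as unresolved and sow the spare seed for a backcross, with the 1RS.1BL maintainer as pollen donor. About one seedling in two should genotype as 1B + 1RS.1BL, the same dose as its mother. Those plants get bagged and scanned individually, together with a known single-dose restorer, the sterile line and wheat-cytoplasm checks.

Entries that rise to the restorer's level, around 2 grains per spikelet, will be coded functional. A null code must wait for sterility to hold through later backcrosses and with another tester. I cannot substitute F2 ratios, because pollen without the restorer competes badly and sterile segregants become scarce. Recovery seems likeliest, but it is thinly documented, so I will recode nothing until the new scans exist.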